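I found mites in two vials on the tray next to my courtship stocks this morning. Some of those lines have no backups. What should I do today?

Bag and freeze the two infested vials (quarantine them if irreplaceable), isolate their tray, and back up your lines today.

- Wipe the bench, trays and CO2 pad with 70% ethanol, and freeze the brushes.
- Inspect your stocks under the scope, especially plugs and pupal cases, for mites and eggs.
- Put mite-free adults from each irreplaceable line into two or three fresh vials with tight, dense plugs, and keep one in another room.
- Quarantine the old vials in a soapy water moat until the copies produce larvae.

If a line has mites, flip its adults daily for three to five days and keep only the last vial, since transfers leave mites behind. Warn your neighbors, recheck weekly for a month, and discard cultures before they're four weeks old.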